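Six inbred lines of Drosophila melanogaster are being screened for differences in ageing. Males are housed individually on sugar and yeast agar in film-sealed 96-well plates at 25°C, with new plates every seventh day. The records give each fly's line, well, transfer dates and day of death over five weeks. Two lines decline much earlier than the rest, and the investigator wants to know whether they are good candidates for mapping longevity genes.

Begin with how a death enters these records.

1. Moist food releases vapor into a nearly closed space. It condenses on cooler surfaces, and the droplets merge as the plate gets older. This water, more than drying food, appears to be the main housing hazard.

2. A fly therefore faces two risks. For line g, fly age a and days since transfer d, a simple model is:

   observed death rate = m(g, a) + s(g, a) × W(d).

   Here m is ordinary mortality, W is wetness and s is susceptibility to it.

3. The investigator wants to compare m, but s also differs among lines. Identical housing therefore does not cancel the second term, and mapping could pick up tolerance of wet wells.

4. To shrink that term, keep d small by **replacing plates every 2–3 days**. Larger wells, chosen to slow drying, address the wrong problem and may lower survival in older flies.

5. Keep W low from the outset as well. Rerun the screen in 96-well plates with about 170 µL of food per well, cooled and surface-dried before sealing. Use circulating fans and even lighting. On Mondays, Wednesdays and Fridays, aspirate flies through crosses cut in the film into matching wells, without anesthesia. This roughly triples the transfers, so run fewer plates if necessary.

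6. The model predicts that wetness deaths follow plate age. For each day since transfer, divide deaths by the flies alive at that day's start. Repeated climbs that reverse after replacement implicate housing. Record droplets and wet or stuck bodies, and distrust line differences that narrow with frequent changes.

7. Because s varies, a longer interval requires a full five-week pilot of every line and sex used. Compare both schedules on replicate plates beside conventional vials, then give all lines the interval the most sensitive one needs.

The supporting evidence covers males of only a few strains. Condensation has not been isolated as the cause, and frequent changes may not remove the second term entirely.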